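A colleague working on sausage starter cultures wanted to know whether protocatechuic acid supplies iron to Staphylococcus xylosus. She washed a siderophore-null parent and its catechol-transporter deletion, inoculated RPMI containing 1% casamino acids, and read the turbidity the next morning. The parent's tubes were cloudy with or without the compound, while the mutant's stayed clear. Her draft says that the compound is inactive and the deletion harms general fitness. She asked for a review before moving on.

The natural next move is to raise the dose or rebuild the mutant, but neither addresses why the parent grew unaided. Commercial casamino acids can carry catechol-like compounds that bring iron in through catechol transporters. Her control may therefore contain a carrier that only the parent can use, which would undermine both conclusions. Chelex is no assurance, because it removes metals and may leave organic ligands behind. She should proceed as follows.

First, she should omit the test compound and grow both washed strains with and without casamino acids, each with and without about 20 µM FeCl₃. A parent advantage that comes with the supplement and disappears with iron suggests a hidden carrier. Restoring the transporter genes should then restore growth. A mutant that still lags with iron probably has another problem.

Second, she should move to unsupplemented RPMI if possible. If it yields too little even with iron, she can add filter-sterilized purified amino acids, covering any auxotrophies, at the lowest level that supports good iron-replete growth. That replacement needs the same checks.

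Third, if casamino acids must stay, she should reserve one lot and titrate heat-inactivated horse serum until the parent stops growing alone but still responds to a known catechol. Reasonable starting ranges are 0.05–0.2% serum and 50–200 µM norepinephrine. Each new lot or organism needs a fresh titration.

Fourth, she should confirm that both strains grow poorly without ligand, that excess iron rescues both, and that norepinephrine rescues only the parent.

Finally, she can retest protocatechuic acid, calculating each strain's gain as blank-corrected OD with the compound minus blank-corrected OD without it. A gain that falls in the mutant and recovers on complementation supports uptake through this transporter.

Evidence for the hidden carrier covers only a couple of staphylococcal species, and its identity is unsettled, so her own controls must decide whether it explains these tubes.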